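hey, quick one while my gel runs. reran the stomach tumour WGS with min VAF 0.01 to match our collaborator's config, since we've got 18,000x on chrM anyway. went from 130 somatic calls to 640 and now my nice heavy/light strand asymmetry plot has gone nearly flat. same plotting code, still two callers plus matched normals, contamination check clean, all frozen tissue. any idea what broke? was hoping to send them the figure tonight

Probably nothing broke: the lower cutoff has let in about 510 calls that are likely mostly artefact, and they're swamping the asymmetry. Depth reduces sampling noise, but systematic errors survive 18,000x, two callers and matched normals.

Split the calls into 1 to 2%, 2 to 3%, 3 to 5% and above 5%, then plot each spectrum, separating out the control region, where the bias reverses. The original 130 should still give your old figure. If they don't, check what else changed in the config.

Look for rising transversions in the low bins. Excess T>G/A>C marks an artefact that can appear on both strands, so raise the cutoff to remove it. C>A/G>T suggests oxidative damage during library shearing, which happens with frozen tissue too. For that, check for F1R2/F2R1 imbalance and apply an orientation bias filter, since ordinary strand filters miss it. If the same positions recur across patients, suspect alignment or sequencing errors, and filter with a panel of normals and a homopolymer mask. If they travel together on reads or pile up in tumours with low mtDNA copy number, think NUMTs. Count calls per sample too, as a few bad libraries could explain the lot.

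For tonight, send the figure at 5%, with the lower calls in a separate panel marked unresolved. Some will be real, but only go lower if every added bin resembles the calls above 5% after filtering, with the same G>A and T>C excess. Ask your collaborator for their spectrum and what filters they apply after calling, too. Their workflow may support 1%, or they may be overcounting.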